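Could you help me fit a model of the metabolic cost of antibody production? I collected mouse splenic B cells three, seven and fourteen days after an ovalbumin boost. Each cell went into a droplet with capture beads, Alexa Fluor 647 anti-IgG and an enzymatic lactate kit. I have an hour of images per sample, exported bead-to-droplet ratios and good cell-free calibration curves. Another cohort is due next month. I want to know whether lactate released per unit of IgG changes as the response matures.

Most people would convert the ratios to secretion rates, drop the odd traces and regress lactate on IgG. That could give you a false trend. With the kit present, some live B cells destroy Alexa Fluor 647 throughout their droplets, apparently by oxidation. Ratios can hide this, and your calibrations lack the cells needed to show it. The affected share can run from about a tenth to over half, and it shifts with time after immunization.

Before fitting anything, return to the images and extract whole-droplet intensity, I. Look for occupied droplets separating into flat and falling traces, and compute for each:

Loss (%) = 100 × (first I − lowest subsequent I) / first I.

With the next cohort, image these preparations every ten minutes for the full hour, covering each harvest day:

1. Encapsulate cells with beads and probe alone, for reference loss and secretion.
2. Encapsulate the same cells with everything, using adjacent empty droplets to gauge photobleaching.
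3. Repeat that with about 10 mM N-acetylcysteine, both as a 30-minute pretreatment and inside the droplets. Keep these cells out of your model, since the scavenger may change them and the lactate chemistry.
4. Encapsulate complete mix plus lactate without cells, to test the reaction itself.

Set your cutoff at the median loss plus three standard deviations among occupied, kit-free droplets. Flag anything higher, rule out tracking and stitching errors, and confirm that the scavenger brings flagging back to baseline.

Report the flagged fraction by day, and enter those IgG values as unmeasurable, never zero. Removing these cells skews the sample toward lower lactate and possibly higher IgG, either of which would make antibody production look cheaper. The IgG shift is less certain, so compare unflagged secretor frequencies and rates against the kit-free run. Where many cells fade, take population IgG from that run and state that your paired model describes only the nonfading cells.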